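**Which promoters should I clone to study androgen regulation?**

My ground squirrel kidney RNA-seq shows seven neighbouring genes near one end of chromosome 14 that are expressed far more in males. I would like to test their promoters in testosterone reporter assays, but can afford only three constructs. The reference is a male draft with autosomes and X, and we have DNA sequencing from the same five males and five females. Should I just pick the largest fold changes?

**Best answer**

Check that females carry these genes before cloning anything. A male assembly with no named Y can have megabases of Y attached to an autosome. Genes in that block would top your ranking simply because females lack the DNA, whether or not testosterone regulates them.

Divide each squirrel's genomic coverage by its overall autosomal coverage. Then slide along chromosome 14, dividing the female mean by the male mean in each window. Include positions where females have no reads, and do not rely on the chromosome's average.

Ordinary autosomal sequence will stay near one. If females drop below about 30% of male depth across your cluster, treat it as candidate Y. Look for the same pattern in every animal, then run genomic PCR, expecting a band only in males. Choose primers that distinguish any similar X copy. A shallower dip also deserves PCR, since a sizeable minority of Y fragments miss the cutoff.

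If the block is Y, remove it from your autosomal results and rank again. If depth and PCR support equal copies in both sexes, proceed with the reporters.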